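An organoid biologist would naturally assume that a light-driven enzyme making the messenger cAMP alters cell fate only when placed in cilia, where that signal is normally read. Yet with prolonged illumination, the cytosolic version intended as a negative control works too, possibly because sustained production overwhelms the separation between compartments.

Imaging users meet something similar with reporters designed to be destroyed unless a partner RNA protects them. Even a moderate promoter can make cells glow without the RNA, probably because synthesis outruns disposal. In both cases, generous supply turns on a condition that should be off.

Here is a typical request to our facility.

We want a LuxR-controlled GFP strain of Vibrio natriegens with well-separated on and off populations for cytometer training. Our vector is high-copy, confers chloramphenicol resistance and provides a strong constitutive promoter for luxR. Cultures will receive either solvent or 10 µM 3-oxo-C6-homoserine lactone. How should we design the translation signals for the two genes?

This vector commits you to abundant regulator transcript, and regulators made in bulk tend to escape their usual conditions for acting. Your solvent culture is the counterpart of the cytosolic control and the RNA-free cells. We suspect that strong LuxR translation would brighten it and push your populations together.

In E. coli, the related BjaR can be so oversupplied that a hundredfold cut in translation reduces leak and also increases induced signal, while raising the half-maximal inducer concentration (EC50). Your activator and host need their own test.

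Unlike the imaging users, leave reporter production strong. Start luxR with a very weak ribosome-binding site, such as BBa_B0033, alongside strong and still weaker versions. Measure dose responses, and choose the best on/off ratio among designs whose EC50 is below about 500 nM, a twentieth of your dose.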